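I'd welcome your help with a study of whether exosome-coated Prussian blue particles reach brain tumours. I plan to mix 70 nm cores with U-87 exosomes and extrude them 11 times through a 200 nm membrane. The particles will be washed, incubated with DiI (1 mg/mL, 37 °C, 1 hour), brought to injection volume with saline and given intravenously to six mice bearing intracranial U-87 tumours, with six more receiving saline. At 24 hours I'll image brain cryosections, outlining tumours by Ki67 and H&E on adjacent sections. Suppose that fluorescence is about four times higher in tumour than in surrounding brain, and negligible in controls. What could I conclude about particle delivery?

The order of your labelling steps matters here. You wash the particles, add DiI and then dilute for injection, so nothing removes unincorporated dye. At 1 mg/mL, roughly 1 mM, DiI is far above its aqueous solubility and probably well beyond what the coats can hold. Much of it will enter the mice as aggregates, which can transfer dye to lipoproteins, albumin and cell membranes.

That could account for your whole signal. Intracranial U-87 tumours have leaky vessels, while the surrounding brain retains its barrier, so circulating dye could readily give fourfold contrast without any particle delivery. Saline controls only establish background fluorescence, and Ki67 and H&E only locate the tumour.

Even after cleanup, DiI reports membrane, so empty vesicles or shed coats could arrive without cores. Your first wash may remove many empty vesicles, making this a smaller concern than the excess dye, but it still limits a claim about Prussian blue.

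As planned, you could conclude that DiI accumulates preferentially in the tumour, but not that the particles arrive or that the coating targets them. Use much less dye and purify after labelling, preferably on a density gradient, since dye aggregates can pellet or elute with particles. Include a dye-only preparation processed identically. Then measure the cores directly in perfused tumour and normal brain, for example by ICP-MS with an isotopic or elemental tag to distinguish them from endogenous iron. Add uncoated cores if you want to credit the exosome coat.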